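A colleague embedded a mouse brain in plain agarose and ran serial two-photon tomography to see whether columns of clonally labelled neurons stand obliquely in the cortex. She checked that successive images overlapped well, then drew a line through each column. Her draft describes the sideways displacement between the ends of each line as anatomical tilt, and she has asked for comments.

The tilt is not yet established. Tiny shifts between planes can accumulate along one axis, possibly to hundreds of microns, although the amount on her microscope is unknown. Registering on tissue would also straighten truly oblique columns.

She should surround another brain with fluorescent spheres about 90 μm wide, sectioning every 15 μm. Slices of one sphere are concentric, so matched centres give x_i − x_j = d_i − d_j for plane offsets d. She should solve these equations jointly by weighted least squares, with one plane fixed, repeat for y, subtract the offsets and remeasure.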